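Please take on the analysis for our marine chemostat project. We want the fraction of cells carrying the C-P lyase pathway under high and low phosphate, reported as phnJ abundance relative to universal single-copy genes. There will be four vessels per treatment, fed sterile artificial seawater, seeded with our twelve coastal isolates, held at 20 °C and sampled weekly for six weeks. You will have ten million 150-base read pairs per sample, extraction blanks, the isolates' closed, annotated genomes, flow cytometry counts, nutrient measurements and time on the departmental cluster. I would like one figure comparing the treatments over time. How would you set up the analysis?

With twelve known isolates and closed genomes, I can map reads directly to everything that should be in the vessels. That removes the usual risk of missing divergent phnJ sequences in a general database. Depth looks ample too. Ten million pairs give three billion bases, or roughly 750-fold total coverage for genomes of around four megabases, so carriers making up 1% of the community would still yield a few dozen phnJ reads.

The ratio only represents carriers if phnJ marks a complete pathway and occurs once per genome. Ordinarily I would have to assume that, but here I can read it from the annotations as I define the genes to count. They will also show whether there are both carriers and noncarriers, without which the fraction cannot move. Close relatives may share reads, but that hardly matters when I sum across a gene family and count each pair once.

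I am less certain that genome copies track cells, because replication enriches sequence near the origin and phosphate limitation can alter chromosome number. At steady state, persisting isolates grow at the dilution rate, so I expect modest distortion, relevant mainly if the treatment difference is small. The blanks and unmapped reads will reveal contamination, while the nutrient measurements and cell counts will indicate whether low phosphate was actually limiting.

I will therefore use the routine analysis, mapping trimmed reads to all twelve genomes together and dividing summed phnJ depth, allowing for copy number, by the median summed depth of the universal single-copy families. The figure will show that fraction over six weeks, with a thin line per vessel and treatment means with confidence intervals, using the four vessels per treatment as the replicates.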